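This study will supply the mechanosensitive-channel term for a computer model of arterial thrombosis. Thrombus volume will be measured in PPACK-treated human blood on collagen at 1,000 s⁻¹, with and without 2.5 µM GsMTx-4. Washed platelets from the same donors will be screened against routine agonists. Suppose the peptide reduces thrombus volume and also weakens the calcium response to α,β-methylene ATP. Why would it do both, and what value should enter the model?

The agonist opens P2X1, and GsMTx-4 inhibits calcium responses through this channel by approximately 40% in washed platelets. P2X1 also supports thrombus growth. Its inhibition may explain part of the volume loss, although that step is an inference about whole blood. A model fitted only to the vehicle comparison could thus overweight mechanosensitive channels.

Each donation will accordingly provide four mean volumes: vehicle (V), 2.5 µM GsMTx-4 (G), 1 µM of the P2X1 antagonist NF449 (N), and both agents (B). Within each donor, we will calculate the total effect as (V − G)/V and the effect beyond P2X1 as (N − B)/N. Both will be reported with their denominators and confidence intervals.

Neither quantity is established as the better estimate. If mechanosensitive channels promote ATP release upstream of P2X1, an untested possibility, the second would omit part of their true contribution. Their difference will therefore not be entered as an off-target term. We will fit the model separately to each estimate and base our conclusions on predictions that hold under both fits.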